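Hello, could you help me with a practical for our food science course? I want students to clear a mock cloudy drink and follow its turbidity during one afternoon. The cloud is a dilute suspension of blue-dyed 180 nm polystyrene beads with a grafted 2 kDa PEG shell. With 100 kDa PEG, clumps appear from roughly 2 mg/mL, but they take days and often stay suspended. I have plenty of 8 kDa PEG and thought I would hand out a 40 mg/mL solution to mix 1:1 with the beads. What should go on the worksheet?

Make the polymer solution much stronger. Yours would give 20 mg/mL after mixing, and the class would probably watch nothing happen. That dose looks generous by overlap scaling, which predicts about a sevenfold increase, but beads with this kind of shell need roughly 40–50 times as much short PEG by mass. Once there is enough, separation should be quick, which suits your timetable.

1. Take 2 mg/mL multiplied by 40–50, or 80–100 mg/mL, as your provisional threshold. There is no extra correction for molecular weight.

2. Dissolve 30 g of the 8 kDa PEG and make it up to 100 mL. This 300 mg/mL solution leaves room above the threshold, which 200 mg/mL would barely reach.

3. Make working solutions of 0, 80, 120, 160, 200, 250 and 300 mg/mL. Mixing each 1:1 with beads gives 0, 40, 60, 80, 100, 125 and 150 mg/mL.

4. Give every cuvette the bead concentration you will use in class, since changing it can move the threshold. Keep the cuvettes at about 20 °C and away from warm lamps.

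5. Have students record turbidity in the upper liquid and look for a blue deposit without shaking. They should expect bulk settling and need not search for the strings or branched clumps that long chains make.

6. Ask them to try finer steps around the lowest dose that clears. If none does, go higher by using more stock and a smaller volume of more concentrated beads.

7. Finish by diluting a settled sample well below its threshold and mixing gently. The flocs should break up if the cause is depletion, the osmotic attraction produced by free polymer.

Please rehearse the series before printing the worksheet. The evidence for this factor is slim and comes from a single bead type, so your own cuvettes should decide the final dose and waiting time.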